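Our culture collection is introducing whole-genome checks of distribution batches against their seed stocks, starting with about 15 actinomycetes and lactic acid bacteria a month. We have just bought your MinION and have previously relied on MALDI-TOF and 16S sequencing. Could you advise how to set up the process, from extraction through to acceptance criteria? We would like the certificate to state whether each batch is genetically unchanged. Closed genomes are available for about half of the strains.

I would compare each batch with its sequenced seed stock and certify "no differences from seed stock detected", stating the regions covered and detection limits. Sequencing cannot prove that a batch is unchanged.

1. Extract from young cultures using lysozyme (10 to 20 mg/mL, 37°C, one hour), adding mutanolysin for lactic acid bacteria, then proteinase K and purification. Reserve brief bead beating for stubborn strains.
2. Run 12 to 16 samples per R10.4.1 flow cell with Native Barcoding V14 and super-accuracy basecalling. Pool by genome size, aiming for 60 to 100x.
3. Assemble every seed with Flye and Medaka, since even closed references may differ from your stock.
4. Call batch and seed reads against that assembly with Clair3 and Sniffles2. Shared calls usually indicate assembly or methylation errors.
5. Check depth for plasmid loss in lactic acid bacteria and chromosome end deletions in Streptomyces.
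6. Provisionally, require at least 98% of the genome at 20x, all plasmids present, no contamination and no confirmed variants. Resolve doubtful calls by Sanger or Illumina sequencing.

Before issuing certificates, validate with duplicate seed extractions, closely related strains with known differences, and mixtures to establish the smallest detectable subpopulation. Keep MALDI-TOF and purity plates as your first screen, and budget extra runs initially for the seeds.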